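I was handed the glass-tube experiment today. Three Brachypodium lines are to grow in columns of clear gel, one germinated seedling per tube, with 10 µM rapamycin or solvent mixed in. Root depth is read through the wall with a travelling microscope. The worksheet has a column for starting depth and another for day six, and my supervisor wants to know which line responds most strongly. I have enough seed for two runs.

A root's final depth adds together the days when it was inhibited and any days when it grew freely. Rapamycin at this concentration can lose its hold after a day or two on solid medium, perhaps by falling out of solution, and putting the gel in a tube would not prevent that. Two readings could leave me calling all three lines barely responsive. I only know of limited Arabidopsis evidence, so my first run must establish the timing in this grass.

The worksheet needs more columns. I will record tip position at planting and every 24 hours, watching for precipitate, and subtract successive readings. Then I will divide each line's average daily gain with rapamycin by its average gain with solvent on the same date.

If that fraction drifts back to 1, I will fix a common early window for the second run and note recovery times separately. Within it, I will test line by treatment on log growth, with tubes as replicates. If inhibition stays constant, the original two columns will do.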